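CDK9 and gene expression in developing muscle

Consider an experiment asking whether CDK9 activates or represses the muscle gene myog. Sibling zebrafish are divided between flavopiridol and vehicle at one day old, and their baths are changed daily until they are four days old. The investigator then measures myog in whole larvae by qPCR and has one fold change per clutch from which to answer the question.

Data like these arise when animals are treated until a phenotype is easy to see and are only then harvested. Their RNA reflects both the drug's first effect and days of adjustment. By four days of age, phosphorylation of CDK9's target, Ser2 of RNA polymerase II, can be normal again, Cdk9 protein can be elevated, and a transcript that was reduced can exceed control. An activator then resembles a repressor.

The essential remedy is to pair RNA and protein measurements about three hours after dosing, and again daily until harvest. For each age, calculate:

R = (phospho-Ser2 / total polymerase II in treated larvae) / (the same quantity in vehicle larvae).

Read myog at the first time R lies clearly beneath one. An R that drifts back upwards suggests adaptation. A persistently low R does not validate the late reading, because transcripts can also rebound during suppression.

The evidence for recovery is narrow and its cause is unsettled, so each laboratory needs its own time course. Attributing the effect to CDK9 also requires a genetic test with confirmed protein loss.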